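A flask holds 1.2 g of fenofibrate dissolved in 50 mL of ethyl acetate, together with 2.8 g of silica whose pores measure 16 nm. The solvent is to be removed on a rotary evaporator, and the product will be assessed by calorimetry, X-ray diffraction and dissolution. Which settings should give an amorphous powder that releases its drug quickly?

Begin with what creates the signals. Adsorbed, amorphous drug has no melting peak and dissolves rapidly. Drug that crystallizes produces melting and diffraction peaks and dissolves slowly. The settings must therefore favor adsorption over crystallization.

Let m be the mass of drug still dissolved, V the remaining liquid volume, and S(T) the solubility at temperature T. Crystals become possible when m/V exceeds S(T), which happens below the volume

V* = m/S(T).

Because solubility rises with temperature, heating shrinks V*. More solvent can leave, and more drug can enter the pores, before saturation. Reducing m also shrinks V*, but it weakens the product, so raise T first.

A boiling liquid's temperature is set by pressure. The customary vacuum evaporation at 40 °C thus invites early crystallization, and extra bath heat mostly speeds the boiling. Removing the vacuum is what raises T. Expect a gain on the order of twenty percentage points in release, potentially more than a solvent change offers.

The procedure follows from this reasoning.

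1. Turn the vented flask at about 50 rpm and evaporate at 77 °C until no liquid shows, normally within half an hour.
2. Only afterward, hold it below 10 mbar for 30 minutes and measure residual solvent. The ideal temperature for this stage is unknown.
3. Test fresh and stored samples. Melting near 80 °C points to external crystals, and melting at 60–65 °C to confined ones. Diffraction may reveal further traces.
4. Record non-sink dissolution for two hours, since low crystallinity guarantees neither rapid release nor freedom from precipitation.
5. Decide the loading. This flask's 30% is at the top of the range likely to stay amorphous.

The mechanism is inferred, since temperature and pressure change together, and very slow cool evaporation remains untested. A companion batch made at 40 °C will show whether the prediction holds for your silica.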